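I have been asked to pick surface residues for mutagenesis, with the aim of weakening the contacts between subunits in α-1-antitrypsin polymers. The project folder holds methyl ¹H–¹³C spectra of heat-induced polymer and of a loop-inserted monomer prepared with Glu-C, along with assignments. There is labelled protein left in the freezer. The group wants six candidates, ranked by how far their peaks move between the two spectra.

My ranking will only be as good as that monomer. Glu-C cuts at P5–P4, leaving the inserted strand four residues short, which moves methyls near the base of sheet A by up to 0.3 ppm. I could end up mutating an imaginary interface. First I need a reference cut at P1–P1′. I will incubate chymotrypsin with antitrypsin at 1:1.5 by moles overnight at 37 °C, add inhibitors and isolate free cleaved protein by anion exchange, accepting heavy losses as covalent complex. Only differences that survive against this reference go on my shortlist.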